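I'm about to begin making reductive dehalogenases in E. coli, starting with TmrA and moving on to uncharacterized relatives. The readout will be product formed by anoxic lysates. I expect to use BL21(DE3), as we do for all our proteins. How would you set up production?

Lysate activity reflects enzyme that carries its cobalamin and iron-sulfur clusters, so protein yield alone is a poor guide. Make TmrA from pTrcHisA in DH5α, where you can expect about five times the product that BL21(DE3) gives. Include the B12 uptake helper pRSFDuet-BtuCEDFB. Despite its T7 promoters, it roughly doubles TmrA's cobalt and activity in DH5α. Feed hydroxocobalamin, cysteine and iron, and induce anoxically at 15 °C.

Relatives may behave differently. For each, compare equal cell masses of both hosts, with and without helper, alongside TmrA, then scale up the most active.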